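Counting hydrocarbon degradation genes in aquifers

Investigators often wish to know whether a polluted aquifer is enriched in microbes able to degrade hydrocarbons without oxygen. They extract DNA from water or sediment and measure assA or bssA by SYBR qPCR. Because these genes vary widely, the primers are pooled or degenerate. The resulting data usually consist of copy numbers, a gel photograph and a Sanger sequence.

The customary practice is to confirm the band size and sequence, then regard the count as conservative because some variants are missed. However, broad primers can also amplify unrelated genes, all of which contribute fluorescence. Gels do not resolve similar lengths, and Sanger reads conceal rare sequences. Both checks can pass when most distinct sequences cannot be identified as target. Regard the count as potentially inflated until the following work is done.

1. Measure uncontaminated samples from the same site. These can give substantial apparent counts, and values near them do not indicate enrichment.
2. Deep-sequence products from high, low and background samples. Attach adapters to every primer and preserve the qPCR proportions.
3. Merge and quality-filter the reads, cluster at about 97% identity, and search a general nucleotide database to expose unrelated genes.
4. Screen initially for 70% identity and coverage against a known target. Read the annotations, and place candidates in a tree with verified references and an outgroup such as pyruvate formate lyase.
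5. Label clusters as target, off-target or unresolved. Calculate f = target reads / total quality-filtered reads for each sample, with and without unresolved reads as target. Use reads because clusters differ in abundance.
6. Multiply apparent copies by f and repeat the comparison with background. This is only a sensitivity check, since purification and reamplification change proportions. If the difference vanishes or f is low, redesign the primers around confirmed local sequences and retest.

Where sequencing is unavailable, report apparent copies with a warning about non-specific amplification. They are not strict upper bounds, because extraction losses and missed variants lower them. The concern is smaller for pure cultures, probe assays and primers already validated by deep sequencing in similar material.

Finally, genes indicate only potential. Support degradation claims by measuring alkylsuccinates or benzylsuccinates, remembering that genes and metabolites do not always occur together and that the absence of either does not rule out degradation.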